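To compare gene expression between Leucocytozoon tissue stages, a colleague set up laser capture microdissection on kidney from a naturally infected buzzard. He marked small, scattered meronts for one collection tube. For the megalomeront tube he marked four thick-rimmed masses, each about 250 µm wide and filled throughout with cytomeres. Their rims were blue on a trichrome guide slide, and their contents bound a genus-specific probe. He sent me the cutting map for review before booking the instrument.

Stain a neighbouring section for alpha-smooth muscle actin before capturing anything, and establish whether each rim belongs to a blood vessel. Ordinary meronts can fill a vessel to this width, in which case both tubes would contain the same stage. Trichrome colors collagen in capsules and vessel walls alike, and the probe binds either stage.

Use 2 µm sections, and confirm that normal renal vessels label. Compare any smooth muscle or pericyte staining around the masses with adjacent H&E levels, seeking lining cells, red cells enclosed by an intact rim, and vascular branches. Actin needs this anatomical support because myofibroblasts in capsules can also label.

Where the two agree, collect the mass separately as an intravascular meront cluster. Reserve the megalomeront tube for parasites occupying one enlarged cell with a giant host nucleus, which may take several levels to find. Leave unresolved masses unstaged and out of the comparison. The accuracy of this distinction is not established, especially in kidney, so verify each target in more than one plane.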